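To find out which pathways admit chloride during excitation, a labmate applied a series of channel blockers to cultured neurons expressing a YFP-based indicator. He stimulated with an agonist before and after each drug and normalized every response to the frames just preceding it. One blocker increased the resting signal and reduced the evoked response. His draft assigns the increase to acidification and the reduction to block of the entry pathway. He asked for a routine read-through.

Neither conclusion is secure without knowing what the drug did to voltage. A blocker can depolarize a neuron and thereby increase chloride entry elsewhere in the membrane. At room temperature, the passive level is [Cl]out × 10^(Vm/59), with Vm in millivolts, and it climbs by roughly half for a 10 mV depolarization. His normalization may have hidden real loading.

The revision should include the following work, of which the second and third items matter most.

1. He should establish a stable signal in tetrodotoxin and matched vehicle, add only the blocker, and wait for a plateau, typically three to four minutes for NPPB. That displacement is a result in itself, and evoked responses start from the plateau.

2. He should repeat this after reducing bath chloride to about 8 mM with gluconate. An increase caused by influx should disappear, while acidification or optical interference would probably remain. Because the replacement can affect pH, a pH indicator adds assurance.

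3. He should compare blocker, agonist and their combination in current clamp. This shows whether the blocker depolarizes and whether the smaller response could simply reflect weaker excitation.

4. Gramicidin perforated recordings should establish the resting and chloride reversal potentials. Chloride enters passively only when voltage exceeds reversal, which may not happen in young or already loaded cells.

5. A one-minute exposure to 20 mM potassium will show whether depolarization can imitate the drug, although reduced KCC2 extrusion also contributes.

6. Baseline, peak and recovery need separate scores across his blockers, since all have other targets. Impaired extrusion, for example, can elevate baseline and stall recovery while sparing the peak.

Support for this mechanism is limited, and even consistent results would not prove that depolarization caused the increase. Applying the blocker under voltage clamp would test that directly. He should also confine any claims about magnitude to cultures.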